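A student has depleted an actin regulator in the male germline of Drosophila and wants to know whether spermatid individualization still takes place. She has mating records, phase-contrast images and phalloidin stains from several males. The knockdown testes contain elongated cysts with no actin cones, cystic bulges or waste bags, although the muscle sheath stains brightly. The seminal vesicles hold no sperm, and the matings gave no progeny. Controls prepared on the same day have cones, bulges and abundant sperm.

The appropriate test follows from how each observation is produced.

Suppose a male makes N cysts of 64 spermatids, and a fraction f of those cysts fail. His potential sperm supply is about 64N(1 − f). Fathering offspring requires only that this supply be sufficient, which can remain true when f is around one half. Fertility therefore shows that some cysts succeed, without showing that f is near zero.

Phalloidin reports on the actin machinery. Traveling cones are needed for individualization, but they can travel without enclosing spermatids or expelling cytoplasm. We can thus write f = v + h, where v is the fraction of cysts that fail with visibly faulty machinery and h is the fraction that fail despite looking normal. Staining reveals only v.

When cones look healthy and males breed, v is small and h is unknown. Measuring failure then requires electron microscopy of mature cysts, with enclosure and clearance assessed separately against controls.

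Here, however, no cones form. A hidden fraction needs cysts that appear to be working, and this knockdown has none. The empty seminal vesicles agree that no successful cysts are masking the outcome. Moreover, h cannot be negative, so overlooked failures could never reverse a finding of defect. The ordinary light-microscope reading is sufficient, and she can proceed in four steps.

1. She confirms that the stain worked, as the bright sheath and control cones indicate.

2. She confirms that cysts reach elongation and that the males match the controls in age.

3. She tabulates cone groups, bulges and waste bags per testis, together with seminal vesicle contents and fertility.

4. She reports that the knockdown fails to assemble cones and to individualize its spermatids.

Whether the regulator acts directly remains a separate question. Abnormal mitochondrial differentiation or axonemal tubulin polyglycylation would suggest that the failure may follow from an earlier defect.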